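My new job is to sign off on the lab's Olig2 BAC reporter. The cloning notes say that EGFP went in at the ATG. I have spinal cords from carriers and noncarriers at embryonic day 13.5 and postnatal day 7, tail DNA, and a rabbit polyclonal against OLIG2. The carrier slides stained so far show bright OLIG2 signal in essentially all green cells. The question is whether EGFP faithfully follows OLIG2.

It is tempting to count yellow cells and finish. But would a bad reporter look any different? If recombination left the first stretch of OLIG2 attached to EGFP, the polyclonal might stain that product anywhere it appeared. The words "at the ATG" don't exclude this.

The quickest check is location. I'll take single optical sections from both genotypes. Nuclear staining in noncarriers, alongside staining that follows EGFP into processes in carriers, would point to reporter detection. I'll turn up the gain too, since a bright fusion could make me overlook faint OLIG2 nuclei that the reporter misses.

Next I need the real junction. I'll run PCR on tail DNA from the Olig2 5′ UTR into EGFP, sequence it, and compare the translation with the supplier's immunogen. If native residues remain, I'll transfect that fusion into OLIG2-negative cells and stain them. Plain EGFP will reveal bleed-through, and leaving out anti-GFP will test for secondary cross-reaction. Staining specific to the fusion would mean that our existing overlap cannot establish fidelity.

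In that event, SOX10 can be my outside reference for the oligodendrocyte lineage. Noncarriers get OLIG2 plus SOX10, and carriers of matching age get EGFP plus SOX10. Taking X as OLIG2 or EGFP, I'll calculate composition as N(X+ and SOX10+)/N(X+) and coverage as N(X+ and SOX10+)/N(SOX10+).

Both ages matter. OLIG2 is found in SOX10-negative progenitors early on, so the makeup of that population should shift with development. I'll confirm that it does in the noncarriers, then ask whether EGFP gives similar fractions and the same shift.

If so, I can approve the line as labeling a comparable population, even with a fusion. To say that individual green cells contain OLIG2, I would still want an antibody directed outside the retained fragment.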